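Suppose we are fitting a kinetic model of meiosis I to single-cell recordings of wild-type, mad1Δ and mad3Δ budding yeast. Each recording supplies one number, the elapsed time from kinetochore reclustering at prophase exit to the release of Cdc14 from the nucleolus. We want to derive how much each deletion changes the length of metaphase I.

Write P for the time from reclustering to kinetochore splitting, M for the time from splitting to anaphase onset, and E for release time minus anaphase time. Each recorded number is then T = P + M + E. Subtracting wild type from mutant gives ΔT = ΔP + ΔM + ΔE.

Reading ΔT as ΔM assumes that the other terms vanish. In mad1Δ, as in mad2Δ, ΔP is positive because splitting is delayed. Release also often precedes splitting, making M + E negative, so even subtracting P cannot recover a true duration. Wild type and mad3Δ keep the normal order.

We therefore need a visible boundary between P and M, and an endpoint tied to anaphase. Image Mtw1-tdTomato with Rec8-GFP, recording reclustering at t0, splitting at t1, and the onset of abrupt, sustained bulk Rec8 loss at t2. Confirm that this loss accompanies poleward separation in each genotype. Then fit P = t1 − t0 and M = t2 − t1 separately.

The size of E is not established. To estimate it, time Cdc14 release and Rec8 loss against splitting in companion strains.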